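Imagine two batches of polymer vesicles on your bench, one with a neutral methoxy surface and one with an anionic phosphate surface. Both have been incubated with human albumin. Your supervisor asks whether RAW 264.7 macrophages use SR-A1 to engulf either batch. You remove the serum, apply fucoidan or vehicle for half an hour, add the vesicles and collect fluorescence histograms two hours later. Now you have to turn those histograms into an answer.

Ask yourselves what fucoidan would do if there were no albumin to recognize. You probably expect nothing. Yet at a saturating dose, 2.5 mg/mL, these cells take up more of the bare vesicles, whether neutral or charged. Nobody knows why, and we cannot assume it happens in serum or in other cells. Here, though, it means that overlapping histograms could represent blockade and stimulation pulling against each other.

So each batch needs a two-by-two design, with albumin present or absent and fucoidan present or absent. Take away the fluorescence of matching cells without vesicles. In every biological replicate, form the ratio of the fucoidan median to the vehicle median, once for bare vesicles and once for coated. An interaction test on log fluorescence tells you whether those ratios differ.

Now draw two arrows, with the bare one pointing up. A downward coated arrow argues for albumin recognition. A horizontal one leaves hidden blockade possible. A parallel one gives no evidence of recognition. To pin any effect on SR-A1 itself, finish with a blocking antibody or knockdown.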